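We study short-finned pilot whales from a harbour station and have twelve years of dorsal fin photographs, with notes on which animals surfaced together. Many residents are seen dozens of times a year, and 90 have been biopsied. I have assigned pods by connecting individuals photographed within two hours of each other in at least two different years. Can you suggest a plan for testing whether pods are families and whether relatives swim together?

Treat those pods as a draft. Your criterion can add a connection but never remove one, so two pods that drifted together late in the record will appear to have always been one. It can also conceal matrilines that frequently travel separately. Either can involve many cross-links, leaving no single suspicious animal to spot.

Settle membership first, without the genetics. Score two animals as associated on a day if they shared a coordinated surface cluster. About 40 metres is the sperm whale convention, so check it against your animals' spacing. For every pod and well-covered year, calculate the half-weight index, 2x/(a+b), from days together, x, and each animal's days identified, a and b.

Partition these annual networks using eigenvector-based modularity. Take scores over about 0.3 as signs of real subgroups, and distrust placements whose eigenvector values lie between −0.1 and 0.1.

Next comes the decisive table, showing the subgroups' days together and apart in each year. A sustained progression from separate lives to almost continuous company is a merger, so list the original pods separately with its timing. Irregular ups and downs call for one pod with labelled modules. An undivided network from a poorly covered year proves little. The supporting evidence is slim, comes from another species and supplies no validated cutoff, so do everything below with subgroups combined and separated.

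Use matrix permutation to ask whether podmates are more related than other pairs. For pods with every adult female genotyped, calculate periods sharing a cluster over periods with both animals identified, recording zero denominators as missing. Remove each dependent calf's pairing with its mother, but retain its others. Permute against relatedness at two-hour and daily scales, remembering that small pods may reveal nothing.

Finally, see whether modules coincide with genetic mother-offspring clusters, which could explain a kinship correlation. Repeat any comparison between pods with merging pairs removed.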